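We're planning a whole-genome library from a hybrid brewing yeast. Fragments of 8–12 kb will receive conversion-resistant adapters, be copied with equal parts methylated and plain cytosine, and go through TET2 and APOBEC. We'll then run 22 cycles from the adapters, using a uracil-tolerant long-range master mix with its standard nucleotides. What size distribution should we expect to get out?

I wouldn't assume that it will match the input. Your last step applies everyday copying conditions to molecules that are very long and no longer of everyday composition. That combination can give little or no full-length product, and why it does so is an open question.

All of your intended inserts fall in that category. Any short fragments carrying adapters may still amplify, so you could see a respectable DNA concentration with hardly anything near 10 kb. It would look like bad size selection, and you would lose the long-range linkage needed to separate the parental genomes.

This is a suspicion, because the behaviour is known from a single targeted human region, and not from adapter libraries. There, including 5-methyl-dCTP in the PCR after conversion, as well as in the earlier copying, allows efficient amplification where standard dNTPs fail.

To find out for your library, get a polymerase with separately supplied nucleotides that accepts both uracil and 5-methyl-dCTP, and split the converted DNA. Give half standard dNTPs. For the other half, replace the 200 µM dCTP with 100 µM each of dCTP and 5-methyl-dCTP. Take samples between 15 and 30 cycles, and choose by how much 8–12 kb material each shows on a gel.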